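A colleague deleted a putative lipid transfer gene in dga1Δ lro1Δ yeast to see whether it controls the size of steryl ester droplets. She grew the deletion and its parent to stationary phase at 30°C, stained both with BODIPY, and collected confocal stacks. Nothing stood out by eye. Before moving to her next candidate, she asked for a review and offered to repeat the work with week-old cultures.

These images cannot clear the gene. Without triacylglycerol, cells at 30°C contain so few droplets, and such small ones, that a seipin knockout would also look nearly normal. She should repeat the experiment at 37°C and harvest after 24 hours, as a week is unnecessary. The warmer cells accumulate more steryl ester and more droplets, and seipin loss then produces conspicuous tiny and supersized ones. She should add sei1Δ in the same background and verify that all strains tolerate the heat. Dropping the candidate is reasonable only if its size distribution stays normal while the parent gains droplets and sei1Δ clearly departs from it.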